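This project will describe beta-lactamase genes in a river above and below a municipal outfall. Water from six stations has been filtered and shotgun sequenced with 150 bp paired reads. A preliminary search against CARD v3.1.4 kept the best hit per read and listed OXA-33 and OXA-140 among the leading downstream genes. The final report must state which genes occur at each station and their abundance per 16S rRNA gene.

We will merge OXA-33 and OXA-140 under the candidate OXA-4 and test that identification by assembly. In this release, both entries are shortened, otherwise identical copies of OXA-4. Separate counts would inflate richness and divide one gene's abundance, while defaulting to the familiar OXA-1 would ignore the sequence evidence.

1. Every leading reference will be aligned against its family, comparing length and identity. Wholly contained entries will join the longer allele. If several alleles contain an entry, all will remain candidates.
2. We will repeat the search with ties retained and report the ambiguous fraction.
3. Each sample will be assembled, and predicted genes will be compared with full-length references, including runner-up hits. An allele will be named only if the complete gene distinguishes it.
4. Nucleotide mapping will test for even coverage and agreement at distinguishing positions. Independently supported variants will stay separate.
5. Counting reads once, we will calculate (gene reads / full gene length) / (16S reads / 16S length).

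Tables will give the family, supported allele and merged labels. Where assembly fails, the allele will be marked provisional.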